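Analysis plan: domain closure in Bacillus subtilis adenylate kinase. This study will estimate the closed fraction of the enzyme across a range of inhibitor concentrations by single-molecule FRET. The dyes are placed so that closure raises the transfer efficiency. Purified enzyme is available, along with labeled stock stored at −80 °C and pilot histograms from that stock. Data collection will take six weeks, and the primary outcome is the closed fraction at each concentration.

A histogram cannot distinguish closed molecules from artifacts at the same efficiency. An artifactual fraction f makes a true closed fraction p appear as f + (1 − f)p. In dye-labeled EF-Tu, freezing and thawing can sporadically produce such molecules at 0.9–1, despite flash-freezing in glycerol. Whether this kinase behaves similarly is unknown, so we will check directly.

Primary estimates will come from enzyme labeled shortly before each session and kept unfrozen, dark and on ice. The pilot histograms will remain provisional.

Replicate fresh samples without ligand, the condition expected to be most open, will define the reference fraction of doubly labeled molecules above 0.9. We will repeat this control at every session and for each thawed aliquot individually. An excess greater than fresh replicate variation will trigger rejection and new labeling. We will not trim high-efficiency bursts, since that would discard real closed molecules.

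Accepted samples must still close with inhibitor, and conclusions will require at least three measurements from two purifications. Frozen stock will enter routine use only after repeatedly matching fresh enzyme.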